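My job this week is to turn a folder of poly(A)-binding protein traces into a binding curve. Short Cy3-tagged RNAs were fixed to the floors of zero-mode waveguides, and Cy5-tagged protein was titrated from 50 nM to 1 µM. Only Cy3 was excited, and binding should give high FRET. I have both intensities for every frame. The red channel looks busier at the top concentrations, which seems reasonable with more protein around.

Before trusting that activity, I need to see whether the donor responds. Protein stuck to the walls can glow red even with this excitation, raising A/(A + D) while the RNA is empty. An efficiency cutoff would build that sticking into my curve.

Real binding dims the donor, so I will use **M = A × (D − D0)²**, with A the acceptor, D the donor and D0 that molecule's unbound donor level. An unchanged donor gives roughly zero.

First I must correct background and bleed-through and cut out donor blinks and bleaching, which could also score high. The upper plateau's median gives me D0. Wells differ in brightness, so each trace gets one threshold of its own. I will try one eighth to one quarter of its bound score, staying above the noise, and count higher frames as occupied.

I could miss low-FRET complexes, and I have no error rates to lean on. I will inspect the waviest traces and request a nonbinding RNA control with 1 µM labeled protein.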